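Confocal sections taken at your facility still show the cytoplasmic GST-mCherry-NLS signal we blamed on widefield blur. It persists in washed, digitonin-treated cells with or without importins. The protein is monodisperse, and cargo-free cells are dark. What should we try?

The reporter is most likely binding to something left in the permeabilized cells, so blur was the wrong explanation. My first suspect is the basic NLS sticking to RNA and other acidic material, strengthened by GST dimerization, which puts two signals on each molecule. A monodisperse protein can do this perfectly well. The next candidate is the GST-mCherry body itself.

Try blocking and lowering the concentration first. Add 0.01% Triton X-100 to the import mix, which can suppress sticking while leaving nuclei sealed. Dilute it accurately, because higher doses open the envelope. Benefit and tolerance may vary with cargo and cells, so check that import still needs importins and energy, and that nuclei exclude 70 kDa dextran after the full incubation. Run BSA alongside as the fallback: after washing out digitonin, incubate for ten minutes with 10 mg/mL BSA in transport buffer, and keep BSA in the import mix. Compare your present reporter concentration with threefold and tenfold dilutions, aiming for roughly 0.1 to 0.5 µM. For import reactions, preincubate it for 15 minutes with a slight molar excess of importins α and β to cover the NLS, since earlier reactions may have contained excess free cargo.

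In the same session, compare the reporter with GST-mCherry lacking a functional NLS, at equal concentrations without importins. Use a deletion or replace several basic residues, because a single substitution leaves most of the charge. If that control washes out, the NLS is responsible. If it stays, suspect the body. While you make it, try two brief washes with an extra 150 to 200 mM potassium acetate. Loss of staining suggests electrostatic binding and may solve the problem, provided nuclei retain their cargo and still exclude 70 kDa dextran. Always wash before fixing, which otherwise locks the background in.

If these don't help, I'd change to MBP-GFP-NLS made with monomeric GFP. That replaces both protein domains and leaves one NLS, while remaining large enough to limit passive entry. Test a small batch without importins first.

You may not need perfectly dark cytoplasm to get your answer. Measure mean nuclear intensity in confocal sections, using a DNA mask shrunk slightly to avoid the rim, and subtract the matched control without importins. Avoid nuclear/cytoplasmic ratios, because bound reporter inflates the denominator.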